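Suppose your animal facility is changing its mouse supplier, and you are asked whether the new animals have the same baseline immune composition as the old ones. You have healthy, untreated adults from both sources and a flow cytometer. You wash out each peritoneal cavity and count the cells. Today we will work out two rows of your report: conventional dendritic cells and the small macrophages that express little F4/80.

You might expect CD115, the CSF1 receptor, to settle which is which. However, cells expressing both CD115 and CD11c are a mixture. Some rely on CCR2, as monocyte descendants do, and others appear to rely on Flt3L, as dendritic cells do. Call them all macrophages, and every cell wrongly added to one row is missing from the other. CD64 will not rescue you, and CD206 gets you only partway. The marker to remember is intracellular RELMα.

Begin with cold cells, so that CD115 stays on the surface. Stain viability, CD45, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115, with CD3, CD19, Ly6G and Siglec-F in a dump channel. Next fix, permeabilize and stain RELMα. A fluorescence-minus-one sample, treated identically, gives you the threshold.

At the computer, keep live, single, CD45+ dump-negative cells. Put aside the F4/80-high macrophages and the Ly6C+ MHCII− monocytes. Take the F4/80-low MHCII+ cells and draw CD115 against CD11c. Cells with CD11c alone are dendritic cells, even the few without CD11b. Cells with CD115 alone are macrophages, with or without RELMα. Record any cells with neither.

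Now comes the step that matters most. In the double-positive corner, RELMα+ means macrophage and RELMα− means dendritic cell. Multiply that corner's count by its positive fraction, add the product to the macrophages, and give the remainder to the dendritic cells. Do this mouse by mouse, because the fraction could differ between suppliers.

Your CD115-only cells should show RELMα staining, whereas monocytes and CD11c-only cells should have essentially none. RELMα− double-positives carrying Ly6C are probably monocytes still maturing. If staining is indistinct, report both extremes, with the entire corner assigned each way.

Finally, the evidence is thin and does not guarantee purity. Inflammation or type 2 cytokines can upset the rule, so revalidate through CCR2 or Flt3L dependence if either is suspected.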